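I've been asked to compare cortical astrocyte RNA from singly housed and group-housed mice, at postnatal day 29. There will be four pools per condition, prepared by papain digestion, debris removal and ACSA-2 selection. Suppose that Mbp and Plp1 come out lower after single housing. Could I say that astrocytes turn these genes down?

"Astrocyte" here only means "caught by one marker", and markers can have unsuspected owners outside their proving ground. Atoh1-CreERT2 tags Merkel touch cells in skin, but can tag mostly other cells in the mouth.

These are myelin genes, so fewer contaminating oligodendroglia in one group would mimic regulation. I couldn't make the claim.

At this age the eluate can be about 60% astrocytes and a third O4-positive oligodendroglia, probably through antigen sharing. I'll deplete with anti-O4 beads, then label the flow-through with ACSA-2, hoping for the provisional figures of 85% and 6%. I'll measure O4-positive cells in both groups, and treat any remaining myelin hit as possible carry-over unless in situ hybridization puts it inside astrocytes.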